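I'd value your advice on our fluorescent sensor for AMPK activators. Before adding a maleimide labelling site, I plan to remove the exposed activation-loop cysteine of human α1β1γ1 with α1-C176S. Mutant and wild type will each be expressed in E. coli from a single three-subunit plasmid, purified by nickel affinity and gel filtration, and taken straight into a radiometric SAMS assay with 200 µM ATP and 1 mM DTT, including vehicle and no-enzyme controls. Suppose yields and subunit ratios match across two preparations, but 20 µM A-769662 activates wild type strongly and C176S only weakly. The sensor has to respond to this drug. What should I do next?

It would be tempting to conclude that Cys176 is needed for the drug response and move to another substitution. Yet A-769662 binds between the kinase N-lobe and the β1 carbohydrate-binding module, away from this residue, so a lost contact is unlikely. Matching yields and subunit ratios argue against failed assembly. Oxidation is also a poor explanation, since both proteins are in DTT and the mutant has one fewer cysteine to oxidise.

The state of the enzyme matters more. E. coli supplies neither LKB1 nor CaMKK2, and your workflow has no activation step, so both complexes should be essentially unphosphorylated at the activation-loop threonine, conventionally Thr172 and Thr174 in your numbering. A-769662 can strongly stimulate this form, helped by autophosphorylation of β1 Ser108, which explains why wild type looks healthy. But that activity depends on the loop adopting a working conformation without its anchoring phosphate. A substitution two residues away could disturb that marginal arrangement, or reduce Ser108 autophosphorylation and weaken drug binding, while mattering little once the loop is phosphorylated. Your result would therefore not yet show that activated C176S fails to respond.

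I would keep the mutant and treat both existing preparations of each protein with CaMKK2 and MgATP, remove the upstream kinase by gel filtration, and repeat the SAMS assay across a range of A-769662 concentrations. Blot for phospho-Thr172 and phospho-Ser108 to confirm that mutant and wild type have reached comparable states. Compare absolute activities and half-maximal concentrations with the equally treated wild type, because phosphorylation raises basal activity greatly and even a normal response may shrink to a few fold or less.

I think recovery is more likely than not, although the serine could still prove damaging. If the curves match, build the sensor on phosphorylated C176S and add your labelling site. Only if the defect persists at matched phosphorylation would I spend time cloning a different replacement, with alanine as the first choice.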